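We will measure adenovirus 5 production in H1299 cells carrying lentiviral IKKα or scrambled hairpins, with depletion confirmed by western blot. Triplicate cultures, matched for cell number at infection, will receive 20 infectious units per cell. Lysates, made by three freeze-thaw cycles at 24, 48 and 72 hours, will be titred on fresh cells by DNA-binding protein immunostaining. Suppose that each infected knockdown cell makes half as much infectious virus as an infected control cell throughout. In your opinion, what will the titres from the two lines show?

The final titre is the product of the number of infected cells, the yield per cell, the fraction recovered and the efficiency of detection. At 20 infectious units per cell, essentially every cell in both lines should be infected. Even a twofold loss of entry would leave almost none uninfected, so there is little scope for further rounds of spread to magnify or erase the difference.

Knockdown could alter proliferation and thus the number of producing cells. To conceal the halved yield, however, the knockdown cultures would need twice as many producers. Numbers are matched at infection, and adenovirus takes over the cells and largely halts division within roughly a day, so a modest growth difference has little time to act.

Progeny then accumulate in the nucleus and are released by freezing and thawing, which this non-enveloped virus tolerates well. Some remains with debris, but the fraction should be similar in both lines. By 72 hours some will also have escaped into the medium, so harvesting cells and medium together avoids any bias from differing lysis. Residual inoculum should be small beside the progeny, particularly after washing. Finally, diluted lysates are scored on the same fresh cells, where DNA-binding protein expression reports infectious particles independently of the producer's IKKα level.

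The knockdown titres should therefore be about half the control titres, or 0.3 log10 lower, at 24, 48 and 72 hours. Both should rise and then tend to level off, giving roughly parallel curves on a logarithmic plot.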